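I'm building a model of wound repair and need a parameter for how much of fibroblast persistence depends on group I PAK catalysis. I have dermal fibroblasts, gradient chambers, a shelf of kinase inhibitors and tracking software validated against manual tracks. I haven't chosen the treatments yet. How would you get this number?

Tracking error is the obvious hazard, but your validation deals with it. The harder part is using a drug to represent a rate set to zero. A drugged enzyme keeps its binding surfaces, so the measured change includes anything the stalled protein starts doing.

Inhibited PAK probably collects as a scaffold in fibroblasts, driving surplus PI3K signalling that competes with the gradient. A simple drug-minus-vehicle value could therefore inflate your parameter, and other kinase inhibitors or a kinase-dead mutant could repeat the error. The evidence is mixed across labs, so look in your own cells at phospho-AKT, cortactin rings and spreading first.

Then use vehicle, PAK inhibitor, 10 µM LY294002 against PI3K, and both, since co-inhibition can recover the lost response. Calculate net displacement over path length for equal durations, and take the gradient minus no-gradient difference for each treatment. Provided that response survives LY294002 alone, and you've verified both drugs are working, estimate your parameter from the gap between LY294002 alone and the combination. Label it as measured under PI3K inhibition.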